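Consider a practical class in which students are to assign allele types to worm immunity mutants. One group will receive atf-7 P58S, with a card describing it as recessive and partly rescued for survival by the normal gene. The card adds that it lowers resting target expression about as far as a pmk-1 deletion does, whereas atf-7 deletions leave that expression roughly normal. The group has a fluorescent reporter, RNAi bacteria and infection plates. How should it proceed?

The missense allele lowers resting expression more than deleting its own gene does, which simple loss cannot explain. Apply atf-7 RNAi and empty vector to mutant and wild type, scoring fluorescence and survival separately. Knockdown restores the mutant's reporter and partly improves its survival on Pseudomonas aeruginosa, while wild type fares worse. Test deletions with and without infection to reveal their lost induction.

Why does P58S keep repressing? The best guess is that it misses an activating phosphorylation by PMK-1. On seeing reversion, the group should assign it as a gain of function.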